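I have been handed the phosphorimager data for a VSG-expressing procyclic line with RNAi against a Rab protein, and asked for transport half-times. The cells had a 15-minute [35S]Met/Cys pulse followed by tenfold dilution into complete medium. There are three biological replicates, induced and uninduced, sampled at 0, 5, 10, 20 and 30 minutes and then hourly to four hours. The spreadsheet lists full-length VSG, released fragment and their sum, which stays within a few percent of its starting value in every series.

I will fit the full-length decay directly, using the recorded time zero as my reference and keeping all the early points.

What would have stopped me is label still entering protein after dilution. That can go on for up to half an hour in some procyclic RNAi lines expressing VSG, and it makes transport seem slower. It would show as a climb in the sum of full-length and released protein, and I would then want the chase repeated with cycloheximide present from the start. Here the sum is flat through that closely sampled window in both conditions. Dilution did its job, so I have no reason to add a drug that might disturb trafficking.

For each series, I will divide the full-length signal by its starting value and fit F(t) = exp(−kt). After looking at the residuals, I will report ln(2)/k for each condition with a confidence interval based on the biological replicates. I will flag any half-time beyond four hours as an extrapolation, and describe the values as covering ER exit, surface delivery and cleavage together.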